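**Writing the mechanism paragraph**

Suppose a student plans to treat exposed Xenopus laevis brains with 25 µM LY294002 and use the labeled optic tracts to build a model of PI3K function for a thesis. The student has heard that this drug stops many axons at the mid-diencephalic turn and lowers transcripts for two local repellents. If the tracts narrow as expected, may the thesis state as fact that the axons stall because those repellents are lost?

The thesis should call this the likely explanation. The drug lowers both transcripts within five hours, and knocking down both repellents also stalls axons. These facts support the proposed cause without proving that the drug acts through it.

Any model first needs sound evidence of the stall. Some axons can still reach the tectum, so arrival and misrouting scores may look normal even when the tract loses about half its width. Add the following to those scores.

1. Treat at stage 33/34 and bulk-label at stage 40, allowing roughly 15–30 brains per group, with solvent-only controls.
2. Define landmarks, edges and the end of the measured region on pilot controls. Blind the lateral images.
3. Measure the width at the turn, perpendicular to the tract (W1), and the greatest width beyond it (W2). Enter zero for W2 when no axons pass. Tally tracts that never reach the turn separately.
4. Calculate W2/W1 for all well-filled brains, whether or not the tectum is innervated, and compare with controls.
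5. Examine each width and note bundling. A splayed turn lowers the ratio, whereas splaying farther on can mask a stall.
6. Look for a reduced W2 with axons ending at the turn, and check a later stage, since delayed growth can look similar.

The model must also address where the drug acts, because a bath reaches both axons and their surroundings. Electroporate dominant-negative AKT into the brain at stage 28, sparing the eye, and compare with a control construct. Narrowing shows that inhibition in brain tissue is sufficient, although the drug could still affect axons directly.

With the expected results in hand, the student should state the narrowing as fact and write that loss of the two repellents likely explains the stall.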